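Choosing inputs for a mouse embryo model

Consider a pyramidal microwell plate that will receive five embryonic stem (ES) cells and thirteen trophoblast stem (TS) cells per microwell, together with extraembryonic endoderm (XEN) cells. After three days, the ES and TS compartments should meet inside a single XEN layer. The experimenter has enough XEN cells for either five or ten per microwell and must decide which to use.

XEN cells bind ES more strongly than TS cells do, so TS attachment depends on XEN running short during the first day's sorting. Begin with five. These leave ES partly bare and later spread around both compartments. Ten might promise a better coat, but can envelop ES and lock TS out. Because evidence is sparse and varies among laboratories, check both doses with ES and TS fixed. Stain the three lineages on days 1 and 3, and choose the dose giving direct ES–TS contact within a shared final coat.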